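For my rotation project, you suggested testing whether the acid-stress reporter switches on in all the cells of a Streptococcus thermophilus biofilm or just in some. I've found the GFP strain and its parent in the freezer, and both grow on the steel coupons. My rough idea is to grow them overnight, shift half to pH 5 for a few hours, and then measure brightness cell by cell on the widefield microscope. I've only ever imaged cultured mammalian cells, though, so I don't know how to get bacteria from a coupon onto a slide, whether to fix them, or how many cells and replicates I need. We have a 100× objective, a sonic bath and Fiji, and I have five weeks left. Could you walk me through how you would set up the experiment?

I'd sonicate the cells off and image them live on agarose pads, since fixing can dim GFP.

- Grow both strains overnight, then move coupons into fresh medium buffered at pH 5 or about 6.8 for two hours. Use two coupons per strain and condition.
- Rinse gently, sonicate in 2 ml PBS for two to five minutes, and vortex. Spin down to concentrate if needed.
- Leave all samples in aerated PBS for the same 30 to 60 minutes, because acid quenches GFP and it needs oxygen to mature.
- Put 2 µl on a 1.5% agarose pad made in PBS and add a coverslip.
- At 100×, focus in phase contrast or brightfield, then capture GFP with identical, nonsaturating settings.
- In Fiji, outline cells from the transmitted image so dark ones count too. Measure background-subtracted brightness for about 300 per sample, across many chains.

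The parent defines autofluorescence, and the neutral reporter defines baseline. A whole histogram shifting suggests a general response, while two peaks suggest a subset. Include propidium iodide so dead cells aren't mistaken for nonresponders.

Spend week one piloting one, two and four hour shifts, then run three independent cultures on separate days. Check the overnight pH first: this organism acidifies its medium and could induce your controls, so you may need less lactose or more buffer.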